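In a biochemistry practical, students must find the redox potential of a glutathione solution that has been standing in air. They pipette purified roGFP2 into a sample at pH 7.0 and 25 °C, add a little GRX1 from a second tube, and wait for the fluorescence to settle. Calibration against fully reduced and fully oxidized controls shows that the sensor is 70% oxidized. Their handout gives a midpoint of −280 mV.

A steady signal means that sensor and glutathione have reached the same potential. The two-electron Nernst equation then gives E = E°′ + 12.85 ln(oxidized/reduced), where E°′ is a property of the sensor molecule.

That constant needs revisiting when GRX1 is fused to roGFP2's N-terminus, which limited evidence suggests lowers it by about 10 mV. Here GRX1 comes from another tube and remains a separate protein. It speeds equilibration and leaves the midpoint unchanged, so the handout's value holds:

E = −280 + 12.85 ln(0.70/0.30) ≈ −269 mV.

At pH 7.0, no correction is needed.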